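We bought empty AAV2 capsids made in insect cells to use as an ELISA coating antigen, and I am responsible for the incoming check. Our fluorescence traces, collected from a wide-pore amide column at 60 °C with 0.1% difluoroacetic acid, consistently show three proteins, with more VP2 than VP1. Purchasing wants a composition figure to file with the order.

I won't file that VP2 excess until I have repeated the run near 25 °C. On a heated HILIC column, VP1 slides under its neighbor and donates area to it, which can shrink VP1:VP2 about twofold and flip which looks larger. Consistent traces offer no protection, since every injection shares the error. I cannot assume cooling works equally well on every column, so I will look for better separation, with VP1 gaining roughly what VP2 loses. If they still overlap and I have no independent measurement, I will record only their sum.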